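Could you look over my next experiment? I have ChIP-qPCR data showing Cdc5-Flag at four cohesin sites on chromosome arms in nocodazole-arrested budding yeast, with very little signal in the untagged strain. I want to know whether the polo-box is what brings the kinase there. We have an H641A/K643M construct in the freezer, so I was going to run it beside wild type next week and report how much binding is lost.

ChIP signal arises from whatever kinase sits on chromatin at crosslinking, including kinase whose docking is merely weakened. H641A/K643M removes the phosphate pincer but spares the peptide-binding cleft, so expect roughly 50–70% of the signal to remain, although recruitment depends almost entirely on the polo-box and phosphorylatable serines in Scc1.

Add W517F/V518A/L530A or W517F/H641A/K643M, which alter the cleft and nearly abolish recruitment. Support growth with a wild-type copy that you repress before the assay, and check protein levels. Judge dependence from the cleft allele, calculating (mutant − untagged)/(wild type − untagged) from ChIP/input values.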